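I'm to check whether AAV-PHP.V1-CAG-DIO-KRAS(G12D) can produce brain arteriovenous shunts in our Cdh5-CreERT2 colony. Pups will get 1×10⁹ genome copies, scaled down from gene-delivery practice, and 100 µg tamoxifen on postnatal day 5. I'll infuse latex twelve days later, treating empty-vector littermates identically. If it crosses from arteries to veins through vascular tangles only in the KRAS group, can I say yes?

Infusion pressure might force latex into veins, but that would show in the littermates as well.

The dose gives me pause, because it comes from a different kind of experiment, and borrowed quantities tend to stay too close to their origins. Delivery doses aim for broad coverage, whereas lesions probably need only rare initiating events. For adults with sparse lesions, this would be about thirtyfold too much: nearly 60 lesions and reduced survival, against roughly two at 3×10⁷ copies.

That excess only misleads if the answer depends on lesion number or long survival. Mine depends on whether shunts form at all, within two weeks. I may well get dozens, and dozens mean yes just as two would.

I'll keep 1×10⁹ copies, infuse on schedule and clear the brains. If the tangles have feeding arteries and draining veins, I'll report that the vector produces shunts in our colony.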